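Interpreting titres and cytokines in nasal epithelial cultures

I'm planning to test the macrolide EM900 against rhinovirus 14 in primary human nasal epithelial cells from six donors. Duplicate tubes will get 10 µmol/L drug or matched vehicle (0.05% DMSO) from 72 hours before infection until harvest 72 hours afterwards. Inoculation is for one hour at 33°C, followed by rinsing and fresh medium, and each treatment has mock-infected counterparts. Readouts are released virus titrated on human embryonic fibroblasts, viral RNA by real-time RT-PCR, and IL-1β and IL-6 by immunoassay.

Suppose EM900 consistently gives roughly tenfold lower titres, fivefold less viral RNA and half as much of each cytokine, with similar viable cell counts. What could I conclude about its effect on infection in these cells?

You could conclude that EM900 at 10 µmol/L, given before and throughout infection, reduces rhinovirus 14 infection in these cells, cutting infectious output by about 90% and lowering the accompanying IL-1β and IL-6 release.

The matched vehicle accounts for DMSO, and similar viable counts mean the reductions are not due to having fewer cells. Drug carried over in the supernatant could in principle inhibit the virus on the fibroblasts, but it is heavily diluted by the titration endpoint. It also could not explain the fivefold fall in viral RNA, which is measured without fibroblasts. Fivefold and tenfold reductions agree reasonably well, given the precision of titration and the fact that RT-PCR also counts non-infectious genomes.

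Average the duplicates and compare log values within donors, with six as your sample size. The mock cultures will show how much of the cytokine change concerns the virus-induced rise rather than baseline secretion. Less virus could itself explain less cytokine, so the result supports an antiviral effect without establishing a separate anti-inflammatory action or identifying the step inhibited.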